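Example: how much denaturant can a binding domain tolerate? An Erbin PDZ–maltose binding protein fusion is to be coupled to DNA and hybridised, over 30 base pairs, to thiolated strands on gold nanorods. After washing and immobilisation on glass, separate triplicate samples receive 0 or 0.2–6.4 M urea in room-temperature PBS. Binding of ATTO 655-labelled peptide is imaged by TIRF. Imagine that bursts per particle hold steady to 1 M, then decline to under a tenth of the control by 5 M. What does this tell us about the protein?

The PDZ domain keeps its binding activity up to about 1 M urea and has lost nearly all detectable binding by 5 M, as expected if it unfolds over that range.

Bursts per particle reflect how many working domains are present, so the count would also fall if urea released protein from the rods. That would require the DNA tether to melt. A typical 30-base-pair duplex in PBS melts at roughly 65–75 °C, and urea lowers this by roughly 2–3 °C per molar. At 5 M, the melting temperature is therefore still around 50–65 °C, and even at 6.4 M it remains more than 20 °C above room temperature. Urea does not break the gold–thiol bond or the covalent protein–DNA link either. The protein stays attached, and tether loss cannot reasonably explain a tenfold decline.

The shape of the curve also suits a small folded domain: there is a plateau while nearly all molecules are native, followed by a fall as the unfolded state becomes favoured. Each concentration has its own samples, so the decline is not accumulated damage from repeated imaging.

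The concentration at which the burst frequency falls to half the control gives a practical measure of urea tolerance. Because the readout is peptide binding, this is the midpoint for loss of PDZ function in the fusion, and here it lies between 1 and 5 M.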